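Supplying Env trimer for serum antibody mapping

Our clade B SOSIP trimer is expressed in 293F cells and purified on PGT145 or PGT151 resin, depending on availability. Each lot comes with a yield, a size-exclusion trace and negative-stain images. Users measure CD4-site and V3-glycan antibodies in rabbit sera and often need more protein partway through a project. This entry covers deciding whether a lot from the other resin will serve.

1. Review recoveries. Substantial losses suggest glycoform selection, which can alter remote epitopes despite flawless images.
2. Process one harvest in parallel on PGT145, PGT151 and 2G12, with identical size exclusion. This isolates the resin's effect and provides a less selective benchmark.
3. Above all, survey every major epitope cluster by SPR at equal trimer capture, without normalizing to any antibody. PGT145 lots may bind less VRC01 and PGT121, so swapping lots could mimic a changed serum response. That tendency is known from just one clade C genotype, so verify it for ours.
4. Record plateaus apart from off-rates, because tight binding can coexist with low occupancy. Titrate Fabs to find Fabs per trimer: (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).
5. Submit differing lots for site-specific glycan mass spectrometry, since pooled profiles obscure local changes.
6. Assign the project the resin that best retains its epitopes. Allow substitution only where binding agrees, so that early and late sera remain comparable.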